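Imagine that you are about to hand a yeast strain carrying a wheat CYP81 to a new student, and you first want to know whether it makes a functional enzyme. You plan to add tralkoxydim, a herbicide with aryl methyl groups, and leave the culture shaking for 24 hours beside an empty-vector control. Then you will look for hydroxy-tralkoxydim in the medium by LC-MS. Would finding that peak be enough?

It would. With pinoxaden, you would have to look for the acid, because a day in yeast leaves none of the expected alcohol detectable in the medium. But look at what we are feeding. Tralkoxydim still gives a detectable hydroxylated product after a day, and we are asking only whether the enzyme works. Finding that product settles the matter, whether or not some gets oxidized further. So search 15.995 daltons above the parent and compare with your control. If the peak depends on the P450, hand over the strain.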